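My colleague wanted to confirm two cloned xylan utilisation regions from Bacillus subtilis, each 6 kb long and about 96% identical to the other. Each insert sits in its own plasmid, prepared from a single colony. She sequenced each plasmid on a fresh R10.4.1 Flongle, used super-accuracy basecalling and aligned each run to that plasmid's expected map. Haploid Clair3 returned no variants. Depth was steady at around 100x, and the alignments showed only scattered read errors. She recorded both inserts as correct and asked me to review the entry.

Her conclusion is sound. Two long, similar sequences and an empty variant list do deserve a moment's thought. When such copies share a sample and carry dense differences from the reference, reads can settle on the wrong one. True alleles are then watered down, and Clair3 can overlook them without any dip in coverage. In that situation I would ask for allele fractions, a Medaka run and a consensus from reads tied to unique flanking DNA.

Here, however, the inserts were physically separated before sequencing. Each run contained one plasmid, and each alignment offered one target. No reads from the other insert were present, and there was no competing location for a read to choose. The similarity between the inserts therefore has no bearing on either result.

The ordinary standard for checking a clone applies, and she has met it with full coverage, clean alignments and no calls. I countersigned the entry without requesting further analysis, and both plasmids can go forward to the expression work.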